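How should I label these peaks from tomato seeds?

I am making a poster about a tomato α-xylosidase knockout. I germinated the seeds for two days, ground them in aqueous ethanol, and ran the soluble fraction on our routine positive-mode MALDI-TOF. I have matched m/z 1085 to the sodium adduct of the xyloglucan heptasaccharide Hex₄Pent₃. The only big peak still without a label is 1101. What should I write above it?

Best answer: Most people would write "potassium adduct," but an oxidized sodium adduct fits too. Oxidation can be substantial in germinating Arabidopsis seeds lacking this enzyme, although tomato needs its own test.

Run high-resolution negative-mode LC-MS/MS, which takes metals out of the question. Look for the deprotonated sugar at 1061.341 and a partner 15.995 Da heavier at 1077.336. If that partner loses 136 Da instead of the usual cross-ring 120 Da, its reducing end carries extra oxygen. Meanwhile, write "oxidized sodium adduct, unmodified potassium adduct, or both."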